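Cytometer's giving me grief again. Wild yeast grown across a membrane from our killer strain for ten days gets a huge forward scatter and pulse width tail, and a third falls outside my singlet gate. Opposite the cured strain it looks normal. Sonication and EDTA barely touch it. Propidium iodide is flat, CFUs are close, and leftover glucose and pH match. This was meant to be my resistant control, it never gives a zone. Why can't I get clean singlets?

Those events are probably real: your wild yeast may be responding to the killer by elongating. Long cells give wide pulses and fail a singlet gate, and EDTA and sonication won't fix that as they would ordinary flocs. A yeast can change shape after long exposure without dying, so no zone, flat propidium iodide and similar CFUs don't rule out a response.

Look at both cultures under the microscope with calcofluor white, scoring about 200 objects each with a fixed length to width cutoff.

- Large or elongated single cells, including pseudohyphal forms, need a wider gate. Shmoos would suggest mating pheromone instead.
- Chains or clusters joined at the neck suggest failed separation. A brief chitinase digest may release them.
- Irregular clumps without shared necks suggest adhesion, so try a short protease treatment.

Don't gate the tail away, because it may be your result. Report its fraction from ungated cell events, separately from viability, and remember that a cluster gives one CFU, even if some of its cells are dead. On plates, look for a white, raised halo of elongated cells around the killer but not the cured strain. Timing is uncertain, so allow about two weeks.

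Your cured control points to the virus, but toxin alone may not be enough. To test that, expose fresh cells to killer filtrate, heated filtrate and cured filtrate, refreshing regularly and confirming activity on your sensitive tester. Repeat with an independently cured clone, since curing can change other things. Also passage the affected cells alone: reversion suggests an induced response, while persistence suggests ten days of selection.

Meanwhile, use the killer itself as your resistant control, as it is immune to its own toxin.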